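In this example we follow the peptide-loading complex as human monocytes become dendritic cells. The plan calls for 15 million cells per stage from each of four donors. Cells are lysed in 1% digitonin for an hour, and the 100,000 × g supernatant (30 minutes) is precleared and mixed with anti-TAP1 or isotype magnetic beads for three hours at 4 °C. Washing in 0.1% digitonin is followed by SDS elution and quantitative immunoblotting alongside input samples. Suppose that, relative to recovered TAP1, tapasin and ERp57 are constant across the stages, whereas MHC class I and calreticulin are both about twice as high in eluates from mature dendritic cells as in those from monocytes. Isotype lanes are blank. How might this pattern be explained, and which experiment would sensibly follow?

Tapasin binds TAP directly and is disulfide-linked to ERp57, so their constant ratios indicate an unchanged core. MHC class I is a temporary occupant that leaves once loaded with a suitable peptide. Calreticulin binds its monoglucosylated glycan, which explains why the two rise together. Normalizing to TAP1 accounts for differences in the amount of complex recovered, and the blank isotype lanes argue against nonspecific sticking.

Some class I could dissociate during the hours of isolation, but digitonin preserves this complex well and all stages are handled alike, so handling is an unlikely source of a twofold difference.

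The simplest explanation is that about twice as many tapasin sites are occupied by class I and calreticulin in mature cells, because class I either arrives faster or stays longer. The sensible next experiment is a metabolic pulse-chase at each stage, with TAP1 and total class I immunoprecipitations. Greater initial labelling with unchanged release from TAP would indicate increased supply, whereas slower release would indicate longer residence.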